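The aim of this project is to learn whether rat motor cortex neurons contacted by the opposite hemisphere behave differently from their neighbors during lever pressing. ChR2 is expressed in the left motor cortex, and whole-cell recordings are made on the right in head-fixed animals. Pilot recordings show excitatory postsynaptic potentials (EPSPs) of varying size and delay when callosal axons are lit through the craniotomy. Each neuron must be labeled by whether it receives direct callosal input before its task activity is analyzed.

We will calibrate a latency cutoff using 1 mM topical tetrodotoxin (TTX) alone, then apply that cutoff to the behavioral recordings. The slice convention of restoring release with 4-aminopyridine (4-AP) assumes that TTX silences every response. Under strong light in vivo, monosynaptic EPSPs persist, so this convulsant should be unnecessary. We will also avoid the slice dose of about 1 µM TTX, which could leave deep neurons spiking and let relayed input pass as direct.

1. Baseline amplitude and onset will be measured with 2 ms pulses, single and in short trains, at about 20 mW over a spot about 400 µm wide. Dimmer light can delay direct responses.
2. In calibration sessions, TTX will be placed on the cortex. A cell will enter the analysis only after current injection fails to make it fire.
3. The stimuli will be repeated unchanged. Persisting EPSPs will be scored as "connected" and lost EPSPs as "no detectable direct input."
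4. In a subset, topical 20 mM NBQX and 30 mM AP5 must abolish the remaining response. Histology will check for ChR2-expressing cell bodies near the recording site, which could imitate callosal input.
5. With roughly 15 calibration cells, we will select the pre-drug latency that best divides the groups. We expect about 5 ms.
6. Neurons recorded during lever pressing will be labeled by latency under the same illumination. If the calibration groups overlap substantially, each recording will instead end with TTX. Labels will be compared with known callosal anatomy where possible.

Support for this approach is limited and comes from mouse motor cortex, so our calibration also tests whether it transfers to rats. The minimum TTX dose is unknown, and weak connections may be missed. Deeper targets, weaker expression or dimmer light will require recalibration. If known direct input fails in TTX, we will examine illumination and expression before considering 4-AP.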